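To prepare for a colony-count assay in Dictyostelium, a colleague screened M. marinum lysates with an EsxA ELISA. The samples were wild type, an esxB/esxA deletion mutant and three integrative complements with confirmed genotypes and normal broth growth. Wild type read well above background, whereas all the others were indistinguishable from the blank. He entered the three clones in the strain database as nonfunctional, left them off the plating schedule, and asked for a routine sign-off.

The entries should read "genotype correct, EsxA below detection, rescue untested." The ELISA establishes that wild-type amounts are measurable, but the amount needed for intracellular growth may lie well below its range. Expression during infection may also differ from that in broth. These clones could therefore multiply about as well as wild type, and that is the better working assumption.

He should put all three back on the schedule with wild type and the mutant, and report every one. After confirming similar initial intracellular loads, he should divide the count at a predetermined time by the starting count. Those fold changes give rescue as (complement − mutant)/(wild type − mutant), where zero is mutant-like and one is complete. At least three independent infections will show whether a clone reliably exceeds the mutant and nears wild type.

That check matters because support for rescue at undetectable levels is slim and comes from blots. A dilution series of wild-type lysate would tell him how much EsxA his own ELISA could be missing.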